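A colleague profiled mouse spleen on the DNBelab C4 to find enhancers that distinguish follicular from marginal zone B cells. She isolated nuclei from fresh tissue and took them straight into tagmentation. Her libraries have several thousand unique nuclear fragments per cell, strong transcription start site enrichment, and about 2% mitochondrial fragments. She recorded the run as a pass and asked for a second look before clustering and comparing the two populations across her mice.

Her reading is correct. A small mitochondrial share on C4 signals trouble when someone is trying to genotype mtDNA in whole cells fixed with formaldehyde. In that setting crosslinks may hamper amplification, and switching to cold methanol is the first thing to try. Her nuclei went directly into tagmentation, so no fixative was present to form crosslinks. Nuclei isolation removes most mitochondria, and her question concerns only nuclear enhancers. The low share means that little sequencing was wasted.

She can continue with the ordinary analysis.

1. She should remove duplicates, poorly mapped reads and mitochondrial fragments, then exclude blacklisted regions of the mouse genome.
2. She should select cells by unique fragment count and transcription start site enrichment, inspecting each library's distributions before setting cutoffs. Likely doublets should also be removed.
3. She can then reduce the accessibility matrix by latent semantic indexing, drop any component that mainly tracks depth, and cluster the cells. Each major cluster should contain cells from several mice.
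4. She should label the populations using accessibility around several markers, such as Fcer2a for follicular cells and Cr2 and Cd1d1 for marginal zone cells.
5. She should call peaks within each population and merge them into one set, so that sites specific to the scarcer marginal zone cells are retained.
6. She should sum counts by mouse and population, test for differences with mouse as a pairing factor, and control the false discovery rate. Differential peaks away from promoters are her candidate enhancers, although accessibility alone does not prove their function.

Neither a new preparation nor a repeat run is needed. The pass stands, and she can start clustering with the libraries she has.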